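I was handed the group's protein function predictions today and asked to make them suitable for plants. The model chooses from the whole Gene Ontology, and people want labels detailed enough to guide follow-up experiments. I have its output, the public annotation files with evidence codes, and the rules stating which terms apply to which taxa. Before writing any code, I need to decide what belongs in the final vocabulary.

Could I just cut off everything below a non-plant term? That assumes curators always stayed within those boundaries. In fact, they have given plant genes terms that lie under, or regulate, animal-defined processes. I would be throwing out established biology.

So I'll work from the evidence upward. I need experimental terms from every green plant, plus plant-exclusive terms, plus their ancestors, with a record of where each ancestor came from. The rules then give me a review queue. For each clash I'll read the annotations, keep real plant processes and drop anything that looks like a prediction under a manual code. Then I'll recalculate the ancestors.

What about a prediction such as sarcomerogenesis? Plants lack muscle, but its ancestor actomyosin structure organization is plausible. I'll take the most specific allowed ancestor on each route upward, mark it provisional and keep the source label.

Afterward I must explain any experimental losses and animal survivors, and scan for unannotated functions I excluded. Whether accuracy improves is unknown, so I'll reserve some experimental annotations at the outset for testing.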